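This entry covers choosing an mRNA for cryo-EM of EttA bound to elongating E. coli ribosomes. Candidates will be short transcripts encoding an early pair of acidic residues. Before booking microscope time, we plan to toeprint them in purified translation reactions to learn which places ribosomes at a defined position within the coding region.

1. Confirm that EttA increases reporter output from each candidate, because some early acidic pairs confer little or no dependence.

2. Make a partner with both residues converted to Asn or Gln, so that bands can be tested for motif dependence.

3. Give both templates three treatments: buffer, 5 µM active EttA and 5 µM ATPase-deficient EttA-EQ2. The third matters most, since it exposes sites such as aceB's that the other two miss.

4. Keep conditions matched for comparison. Use PURExpress ΔRibosome, 1 µM transcript and 2 µM EttA-free ribosomes at 37 °C for 15 minutes, then extend the primer.

5. Locate the start with retapamulin. EQ2 arrests initiating ribosomes too, so choosing by band strength alone could fill your grids with the wrong complex.

6. If only the start band appears, try less EQ2. This may not help, so include aceB to check that a real site is detectable at that dose.

7. Take forward the transcript with the clearest internal EQ2 band that its neutralised partner lacks.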